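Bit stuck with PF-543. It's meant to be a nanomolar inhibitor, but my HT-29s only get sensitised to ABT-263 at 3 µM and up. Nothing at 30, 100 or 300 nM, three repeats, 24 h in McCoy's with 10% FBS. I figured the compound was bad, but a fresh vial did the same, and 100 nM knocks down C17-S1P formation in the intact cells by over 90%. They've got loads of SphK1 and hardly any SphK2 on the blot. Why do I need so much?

I'd suspect your serum first. FBS supplies S1P, so cells can still receive it while SphK1 is blocked, which your C17-S1P assay wouldn't reveal. This masking is plausible but unproven, and easy to test.

Plate normally, rinse after 24 hours, and repeat the titration in 5% delipidated FBS alongside ordinary FBS. Choose a submaximal ABT-263 dose in each, since delipidation may sensitise cells, and compare with ABT-263 alone in the same medium. If 100 nM now works, SphK1 inhibition is probably sufficient there. Confirm with SPHK1 siRNA, and add back albumin-bound S1P at your usual medium's level, since delipidation also removes other lipids and may change free drug.

If you still need 3 µM, there are three possibilities worth testing in delipidated serum:

- It may be off-target, as selectivity falls at micromolar doses. If 3 µM PF-543 still sensitises SPHK1 knockout or well-depleted cells to ABT-263, it is acting elsewhere.
- Residual SphK2 may supply enough S1P until higher doses inhibit it too, and a faint band doesn't exclude that. Combine 100 nM PF-543 with SPHK2 siRNA or SLM6031434, and see whether that reproduces the effect.
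- Endogenous lipids may not follow your short labelling assay over 24 hours. Measure S1P, sphingosine, ceramides and dihydroceramides after vehicle, 100 nM and 3 µM. If S1P rebounds at the low dose, try redosing.

For these, start with SPHK1 and SPHK2 siRNAs, singly and together, against all three PF-543 conditions, including wells without ABT-263 to catch direct toxicity. Follow up with a knockout if partial knockdown leaves things ambiguous.

If the effect survives loss of both kinases, it can still be worth pursuing, with the lipid profile as your first clue. For now, report it as sensitisation by micromolar PF-543, leaving the isoform unassigned.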